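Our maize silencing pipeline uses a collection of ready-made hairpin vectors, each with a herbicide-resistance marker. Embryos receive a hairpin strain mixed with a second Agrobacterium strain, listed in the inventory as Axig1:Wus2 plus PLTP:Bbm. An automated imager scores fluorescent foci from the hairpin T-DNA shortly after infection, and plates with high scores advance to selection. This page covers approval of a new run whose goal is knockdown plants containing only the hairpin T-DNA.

The telling detail is that Wus2 sits behind weak Axig1 in a different strain from the hairpin.

1. Substitute a strain with strong PLTP driving both Wus2 and Bbm. Hairpin-only cells depend on WUS from adjacent cells, and Axig1, which suffices within one cell, may stimulate none of them.
2. Treat imager scores as delivery checks only, because bright plates can still produce no shoots.
3. Approve the full run once a pilot gives PCR-confirmed hairpin plants without morphogenes, because the promoter explanation is probable rather than established.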